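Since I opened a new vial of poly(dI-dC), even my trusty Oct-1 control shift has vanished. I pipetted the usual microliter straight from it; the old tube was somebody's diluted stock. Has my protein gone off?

Your protein is probably fine. The likeliest explanation is that the new vial is much more concentrated than the diluted stock, so your usual microliter delivered enough poly(dI-dC) to compete Oct-1 off the probe. Oct-1 binds an AT-rich site, and I-C pairs resemble A-T pairs in the minor groove, so an overdose can readily remove its shift.

Check the label for the concentration, or work it out from the amount supplied and the volume it was dissolved in. It is often sold in A260 units, with one unit being roughly 50 µg. Measure the A260 of a dilution too, and do the same for the old tube if even a trace remains, since that tells you exactly what dose to match.

Then run one gel with the same protein and probe. For nuclear extract, try 0, 0.25, 0.5, 1 and 2 µg per 20 µl reaction. For purified Oct-1, try 0, 10, 50, 100 and 250 ng. Include a lane with a microliter of the undiluted new stock, and one with the old stock if you have any. If the band returns at lower doses, you have your answer, and you can use the lowest dose that gives a clean background. Extract without competitor may smear or stick in the well, so don't judge by that lane alone.

If the shift appears without poly(dI-dC) but disappears at even the lowest dose, look at the free probe. Loss or smearing toward the bottom of the gel suggests nuclease contamination, and I'd replace the vial. Only if there is no shift at any dose would I thaw a fresh protein aliquot and try it with fresh probe and binding buffer containing new DTT.

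Once it works, dilute the stock in TE with 50 to 100 mM NaCl, which keeps it double-stranded, so that one microliter gives your chosen dose. Freeze aliquots at −20 °C with the concentration written on each tube.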